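Dear colleague,

Correlating two fluorescent signals is meant to reveal whether two proteins share a location. In super-resolution microscopy, though, a scarce protein appears as faint, scattered dots, and this noise probably drags the correlation towards zero. Cells that merely make more protein can seem to position it differently.

Brain imagers have a related difficulty. Smoothing a scan within anatomical boundaries averages fewer points than ordinary smoothing of the same width. If the accuracy score penalises averaging, the anatomical method can win just by doing less. In each case, a side difference collects credit meant for something else. Now consider your project.

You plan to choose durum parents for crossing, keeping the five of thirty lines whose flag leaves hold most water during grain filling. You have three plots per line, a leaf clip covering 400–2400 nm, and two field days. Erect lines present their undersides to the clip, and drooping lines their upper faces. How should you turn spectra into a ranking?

Your candidates differ in how they meet the instrument, and any score sensitive to that will rank them partly on it. Face is your equivalent of protein abundance or amount of averaging, so you could end up breeding for posture.

The direction has to come from knowing wheat. The underside is brighter in the near infrared and darker around 1600 nm, so indices contrasting those bands would flatter your erect lines. Structure or dry matter is probably responsible, since the strong water bands near 1400 and 1900 nm point the other way.

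Happily, each leaf offers its own matched control. Scan both faces, keep the records separate, and test every candidate index for a face effect. I would rank on equivalent water thickness from the PROSPECT leaf model, which has no detectable face bias, though the evidence is limited. Check a subset against fresh mass minus dry mass, divided by area.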